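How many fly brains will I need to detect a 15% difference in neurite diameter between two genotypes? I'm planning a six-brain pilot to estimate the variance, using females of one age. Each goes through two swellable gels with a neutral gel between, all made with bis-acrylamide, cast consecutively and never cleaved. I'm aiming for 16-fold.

Before counting brains, consider that your magnification comes from polymers formed inside one another. Reactive remnants in one can anchor the next, and nothing ensures that they do so equally everywhere.

Such anchoring would probably make swelling less uniform. Your pilot could then count gel variation as biological variation and demand too many flies. I don't know how much this matters in fly brain, so let the pilot test it.

The remnants are vinyl groups from singly reacted bis, and you can consume them between castings. Add six brains treated after both the first and neutral gels with 0.2% APS and 0.2% TEMED in monomer-free water, for 2.5 hours at 37 °C. Wash in water for 30 minutes at that temperature and 30 at room temperature. Compare distortion in registered before-and-after images, then calculate your sample size from the variance under the protocol you adopt.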